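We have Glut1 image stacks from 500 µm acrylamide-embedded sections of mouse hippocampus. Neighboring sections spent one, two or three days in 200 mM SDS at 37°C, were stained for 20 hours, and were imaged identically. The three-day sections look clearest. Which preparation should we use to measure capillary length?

A vessel's intensity is background plus bound antibody, so S(z) = mean inside the vessel mask − mean outside estimates binding at depth z. Binding requires both access and intact epitopes. SDS improves access but probably damages epitopes, so labeling can deteriorate while transparency improves. Therefore, find where S falls to half its maximum and choose the preparation with the greatest depth. Require a strong peak too, since epitope loss can flatten the curve. Expect one or two days to beat three, but check your curves, as other laboratories' results are mixed.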